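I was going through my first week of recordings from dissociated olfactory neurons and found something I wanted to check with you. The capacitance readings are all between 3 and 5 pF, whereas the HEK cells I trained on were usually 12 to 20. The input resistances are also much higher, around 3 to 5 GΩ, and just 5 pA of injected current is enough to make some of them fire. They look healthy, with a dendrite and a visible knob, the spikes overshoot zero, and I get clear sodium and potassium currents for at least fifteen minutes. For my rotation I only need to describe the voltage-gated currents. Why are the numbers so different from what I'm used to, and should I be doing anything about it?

Those numbers are just what healthy olfactory neurons should give, and there is nothing to fix. They differ from HEK cells mainly because the neurons are much smaller.

- Capacitance follows membrane area, at about 1 µF/cm², so 3 to 5 pF fits a small soma with a thin dendrite.
- Input resistance is high because there is little membrane and few channels are open at rest.
- Across 4 GΩ, 5 pA gives about 20 mV of depolarisation, which can easily reach threshold. This is part of what makes these cells so sensitive to odorants.

Overshooting spikes and fifteen minutes of clear currents are good signs, so go ahead and collect your data. For describing the currents, I would do the following:

- Hold at about −80 mV, prepulse to −110 or −120 mV for a few hundred milliseconds, then step from −80 to +60 mV in 10 mV increments. The prepulse matters because sodium channels in these cells inactivate at unusually negative potentials.
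- Sample at 20 to 50 kHz, filter at 5 to 10 kHz, and use P/4 leak subtraction.
- Keep series resistance below about 15 to 20 MΩ and compensate by around 70%. Sodium currents that jump abruptly to full size, or show notches, indicate poor voltage control.
- Cancel pipette capacitance carefully before breaking in, since it is comparable to the cell's own and any error carries into your pA/pF values.
- If you want to separate the currents, use a caesium internal solution for sodium and bath TTX for potassium, checking that the inward current is fully blocked.

If you also report resting potentials or input resistances, treat them as approximate. Even a 10 GΩ seal is a significant leak next to a cell like this, so the true resistance is probably higher, and the resting potential more negative, than you measure.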